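A cancer line still growing after six days with an inhibitor of the enzyme MTAP is easily labelled resistant, since a sensitive line has already responded. Yet it may prove highly sensitive by day twelve, possibly having compensated at first by making more enzyme.

Neurons in thick, cool spinal slices likewise seem indifferent to the channel blocker ZD7288 after exposures suited to thin, warm ones. Block can take over an hour, probably partly through slow penetration. Both borrowed deadlines turn "late" into "never".

**Exercise**

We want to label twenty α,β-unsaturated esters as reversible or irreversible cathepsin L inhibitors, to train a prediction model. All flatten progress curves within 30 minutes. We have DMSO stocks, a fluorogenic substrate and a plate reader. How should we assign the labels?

**Solution**

"Reversible" also asserts that something has failed to happen, so it depends on the deadline. Permanent inactivation corresponds to the delayed drug response, and the progress curves offer the tempting schedule. Following it could teach the model that slow inactivators are reversible.

These mild electrophiles can silence the enzyme hours before inhibition becomes permanent, so don't time the preincubation from those curves. Incubate 100 nM enzyme with 500 nM ester for both 1 and 12 hours, then dilute 100-fold into substrate. Express final rates relative to equally aged vehicle controls. Label negligible recovery at both times irreversible, recovery falling towards zero provisionally slow irreversible, and substantial, steady recovery reversible over 12 hours.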